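Mouse geneticists ordinarily take it for granted that a gene tagged for later deletion works until the deleting enzyme arrives. One Atf4 allele breaks that rule, because the inserted tag spoils splicing. Homozygous controls are already missing the protein, and the real deletion appears harmless.

Microbiologists measuring how engineered lactobacilli catch non-infectious particles make a similar assumption about particles without the targeted surface protein. These can be stickier in nonspecific binding than the real ones, probably because their glycoproteins attach to bacterial sugar-binding proteins. Subtracting their signal makes capture look poor.

By different routes, both controls come to contain the very outcome that they were supposed to lack.

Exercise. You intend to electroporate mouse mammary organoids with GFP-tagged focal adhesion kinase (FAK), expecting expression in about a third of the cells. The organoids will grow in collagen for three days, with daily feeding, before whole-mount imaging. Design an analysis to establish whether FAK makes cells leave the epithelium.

Solution. In a mosaic tissue, the tempting controls are joined to the manipulated cells. If the manipulation reaches them, their response is mistaken for background. Non-green cells that leave would inflate the baseline as the sticky particles do, and FAK would seem ineffective.

In squamous carcinoma spheroids, limited evidence points to something stronger: GFP-negative cells do most of the leaving, so an internal comparison reverses FAK's apparent effect. In mammary organoids this is only a suspicion. With no known mechanism to block, it must be checked against outside controls, much as the geneticist needs true wild types.

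Electroporate separate organoids with GFP alone, matching size and efficiency. Find the test-minus-control difference in detached fraction for all cells, then for green and non-green cells, in each independent preparation. If the negatives are affected, their difference should depart from zero. Keep the separate cultures as your baseline unless the negatives demonstrably match.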